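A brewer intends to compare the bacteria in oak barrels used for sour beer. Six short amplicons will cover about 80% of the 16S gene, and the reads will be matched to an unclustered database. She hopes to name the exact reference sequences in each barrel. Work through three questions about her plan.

Question 1. Does a perfect match in all six regions identify one entry?

Answer. Often it does not. Combining regions greatly shrinks groups of indistinguishable entries, yet such a panel leaves only about 40% unique in unclustered Greengenes.

Question 2. Which number should guide her plan?

Answer. She needs her own. She should simulate PCR on her database with her primers, keep the bases read, group identical entries and count singletons.

Question 3. What should she report?

Answer. She should fit all regions jointly and list each barrel's groups with their ambiguity, the exponential of Shannon entropy over the candidates.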